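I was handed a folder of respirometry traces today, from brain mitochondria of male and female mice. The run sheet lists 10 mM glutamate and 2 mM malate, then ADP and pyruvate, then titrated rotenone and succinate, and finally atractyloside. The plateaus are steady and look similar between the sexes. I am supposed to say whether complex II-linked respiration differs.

Could these rates match just because both sexes are inhibited? That worry arises when α-ketoglutarate goes in ahead of succinate. Even under rotenone, it can lower brain succinate rates enough to hide a modest difference, probably because transamination then favours oxaloacetate, which inhibits complex II.

The sheet shows that these runs began with glutamate and malate, and nobody added α-ketoglutarate. Glutamate pulls the same reaction towards removing oxaloacetate. This is already the background I would choose, so I can read the plateaus in the ordinary way.

I'll take the steady rate after succinate, normalise it to mitochondrial protein, and average technical replicates so that each mouse counts once. Then I'll estimate the difference between the sexes with its confidence interval. I'll do the same for the rates after atractyloside, and show the respiratory control ratios beside the absolute values.

If the interval is narrow and sits around zero, I'll report similar complex II-linked respiration in males and females. Nothing about the substrates calls for new runs.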